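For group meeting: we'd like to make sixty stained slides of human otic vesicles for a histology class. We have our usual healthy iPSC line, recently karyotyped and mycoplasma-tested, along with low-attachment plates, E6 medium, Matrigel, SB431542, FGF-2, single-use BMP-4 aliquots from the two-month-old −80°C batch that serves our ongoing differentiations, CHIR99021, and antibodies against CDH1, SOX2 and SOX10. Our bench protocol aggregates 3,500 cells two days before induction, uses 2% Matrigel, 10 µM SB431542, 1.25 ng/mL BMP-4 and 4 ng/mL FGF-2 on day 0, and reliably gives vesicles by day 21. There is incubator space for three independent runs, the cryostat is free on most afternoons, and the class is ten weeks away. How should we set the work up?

Sixty slides is a modest demand on a protocol that already works for us. Each run takes 23 days from aggregation, and one aggregate containing vesicles can supply several useful sections, so ten weeks leaves room for processing and even a repeat.

The cells could take other paths. Too little effective BMP-4 would favour neural tissue, while too much would favour surface ectoderm at the expense of otic tissue. At 1.25 ng/mL, protein lost to degradation or tube walls could matter, but these are single-use aliquots, only two months old, from the batch supporting our current differentiations. With the same healthy line and the same handling, we have little reason to titrate again or buy fresh stock.

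Even good aggregates will contain epidermal cysts, neuroepithelium and neural crest derivatives, and we could risk showing students the wrong hollow structure. Our antibodies should separate these well enough for teaching. Otic vesicles should combine epithelial CDH1 with SOX10 and regions of SOX2, whereas neural crest generally lacks CDH1, neural rosettes generally lack SOX10, and epidermis should lack that combination. The neighbouring tissue may even make the slides more instructive.

After fixation, vesicles could end up in discarded trimmings, or a section could miss the lumen. Some loss is likely, but ordinary serial sectioning of several aggregates per block should leave plenty, and cryostat time is not limiting. Fluorescence can fade, though a few weeks of normal cold, dark storage should do little harm.

We should go ahead with the bench protocol unchanged, including its usual later CHIR99021 step. We can start the three runs about a week apart, fix each at day 21, and section and stain them as they finish. The last will be fixed during week six, leaving about four weeks to finish staining and choose the best sixty slides for the class.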